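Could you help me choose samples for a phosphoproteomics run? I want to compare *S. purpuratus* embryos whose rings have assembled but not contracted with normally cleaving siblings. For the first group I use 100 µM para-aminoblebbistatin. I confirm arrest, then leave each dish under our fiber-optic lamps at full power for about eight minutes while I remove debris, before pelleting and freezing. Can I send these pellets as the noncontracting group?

Collect that group again, in the dark. Although the drug is called photostable, 5–7 minutes of intense white light can release its block without washout, so your pellets may contain contracting or divided cells.

Remove debris before treatment, then cover the cultures with foil. Time collection from solvent controls, confirm arrest in a dimly lit, disposable 200–300 µL sample, and harvest unexposed embryos under low light.

The evidence is qualitative, so check your old routine by comparing furrowing in lit and dark treated samples at matched temperatures.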